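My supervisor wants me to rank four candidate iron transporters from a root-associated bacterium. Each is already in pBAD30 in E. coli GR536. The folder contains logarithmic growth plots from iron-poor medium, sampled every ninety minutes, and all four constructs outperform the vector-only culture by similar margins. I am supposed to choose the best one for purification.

Before ranking anything, I need to know whether the reference culture is healthy. All four plasmids share an interrupted cloning site. In GR536, that alone can improve growth, because intact pBAD30 promotes lysis by the resident ϕ80 prophage. I could be looking at four inactive genes, and these sparse logarithmic plots could easily conceal a crash and recovery.

I will rerun the set with the bare host and an unrelated insert, adding inactive mutants where I can. I want iron-poor and iron-replete wells, measured at six-minute intervals and displayed linearly, with attention to anything that stalls before OD600 0.25. At that stage I will spin down samples, spot serial tenfold dilutions of supernatant on sensitive cells, and plate the cultures for viable counts. Even a normal-looking culture can contain plenty of phage.

If vector-only cells are the sole poor growers, I have no winner. A candidate earns a place by exceeding, only when iron is scarce, an insert control that behaves like the bare host. Calling it a transporter will still take uptake measurements.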